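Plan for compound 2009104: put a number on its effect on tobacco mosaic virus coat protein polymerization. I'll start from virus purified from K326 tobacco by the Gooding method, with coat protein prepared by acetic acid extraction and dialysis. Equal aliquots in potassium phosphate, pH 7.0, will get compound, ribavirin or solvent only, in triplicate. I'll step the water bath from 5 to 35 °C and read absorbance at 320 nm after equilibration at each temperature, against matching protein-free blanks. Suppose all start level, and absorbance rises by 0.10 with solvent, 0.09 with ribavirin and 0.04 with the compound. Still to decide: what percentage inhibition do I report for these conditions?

Your number depends on what happens to the protein between extraction and the light beam. Acetic acid separates it from the RNA, and dialysis returns it to an assembly-competent state. Some will be lost, and a little RNA or damaged protein may remain, but you divide the preparation into equal aliquots afterwards. Those imperfections are therefore shared, and the solvent control's rise shows that the preparation responds to warming.

In the tubes, the compound could absorb at 320 nm, precipitate, or take protein out of suspension. Your matching blanks cover its own absorbance and cloudiness, provided they follow the same temperature steps. Protein precipitation would have to remove a substantial share of the material to explain a missing 0.06 absorbance units, and would normally raise turbidity before anything settled. The level starting readings argue against immediate aggregation, and nothing you describe suggests it happens later. Checking for sediment and cooling the samples to see whether the signal reverses would be sufficient reassurance.

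Finally, the protein distributes among small oligomers, disks and larger assemblies, with larger particles scattering more light per unit mass. A smaller rise can therefore mean fewer assemblies, smaller ones or both. Either is reduced polymerization as this assay measures it, so the comparison holds, although it doesn't tell you what fraction of subunits remains unassembled. Since you read after equilibration, it reflects the extent of assembly at each temperature.

Report 60% inhibition for compound 2009104, calculated as 100 × (0.10 − 0.04)/0.10, against 10% for ribavirin. Describe it as inhibition of the polymerization-associated increase in absorbance at 320 nm from 5 to 35 °C at pH 7.0, relative to solvent, and give the compound, protein and phosphate concentrations. Ribavirin's difference is only 0.01 absorbance units, so it may be indistinguishable from no effect.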